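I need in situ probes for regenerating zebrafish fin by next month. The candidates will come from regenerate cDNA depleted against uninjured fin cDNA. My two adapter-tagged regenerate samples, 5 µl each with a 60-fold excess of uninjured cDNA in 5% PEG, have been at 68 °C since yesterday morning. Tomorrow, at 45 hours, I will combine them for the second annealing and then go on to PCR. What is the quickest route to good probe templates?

Your probes depend on what goes into the tube tomorrow. Combine the samples without melting them and add 2.5 µl of 55% PEG to the 10 µl, bringing it to 15%. Allow another 24 hours at 68 °C before dilution, end filling and nested suppression PCR.

By 45 hours, reassociation will have nearly stalled. Yet your templates, the hybrids bearing both adapters, still have to form from the remaining single strands. Extra PEG crowds those strands enough to get them pairing again. Simply combining the tubes may yield no library at all, even with additional cycles.

Once you see product, use qPCR against the input to check that a known regeneration marker has risen and shared transcripts have dropped to similarly low levels. Then clone, sequence and choose inserts for probes.

Without added PEG, the risk begins at roughly 18 hours, although that figure may not transfer to fin cDNA. As a backup and a check, run an 8-hour first incubation with and without the increase.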